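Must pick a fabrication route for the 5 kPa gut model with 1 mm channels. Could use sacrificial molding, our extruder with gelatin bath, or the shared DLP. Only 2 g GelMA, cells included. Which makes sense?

I'd use sacrificial molding. It wastes little GelMA, is gentle on cells and gives smooth 1 mm channels at 5 kPa. Your 2 g makes about 25 mL at 8%, enough for dozens of small constructs.

1. Cast cell-free discs at 6, 8 and 10% with 0.25% LAP, starting with 30 to 60 seconds at 405 nm and about 10 mW/cm². Measure at 37 °C after overnight swelling, then confirm your best recipe with cells.
2. Make a chamber holding about 0.3 mL, with inlet and outlet ports built in, since connections tend to leak.
3. For straight channels, cast around a BSA-coated 1 mm rod and withdraw it after curing. For curves or branches, print a 35 to 40% Pluronic F127 template, cast and cure promptly, then flush with cold PBS.
4. Mix stromal cells into the gel and seed epithelium into the lumen afterward, at around 10 million cells/mL, turning the chamber every 30 minutes for two hours.

Keep walls about 1 mm thick and start perfusion gently once the cells have attached.

Choose bath extrusion only if you need several cell types placed separately, accepting rougher lumens and possibly missing 5 kPa. GelMA printed in a gelatin microparticle bath can be ten or more times softer than when cast, even at full infill, probably because trapped particles melt out and leave pores. The loss may differ with your ink and bath, so measure a test print before committing. DLP is better if villi or crypts are essential, but filling the vat and optimizing a photoabsorber could consume much of your stock.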